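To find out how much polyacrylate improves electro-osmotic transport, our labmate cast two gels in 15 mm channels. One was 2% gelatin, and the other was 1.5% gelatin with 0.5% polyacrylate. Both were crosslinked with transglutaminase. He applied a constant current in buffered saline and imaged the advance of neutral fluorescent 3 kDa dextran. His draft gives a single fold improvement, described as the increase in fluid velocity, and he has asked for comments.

The draft needs more tracer sizes before it can make a general claim. It assumes that dextran keeps pace with the fluid, or that any hindrance divides out between gels. Equal polymer content guarantees neither.

With recipes like these, moving from 3 to 70 kDa can roughly halve mobility in gelatin while raising it by about half in the blend. Those changes compound, so the fold improvement can triple. Gelatin may sieve large molecules, while a looser blend may keep them out of its slow, narrow pores, but these explanations are unconfirmed.

I recommend the following revision.

1. Run neutral 3, 10 and 70 kDa dextrans in both gels, with at least three channels per gel. Add a size near any intended cargo.
2. Work in the medium of the final application, since serum can lower mobility substantially.
3. Measure each gel's resistance R and calculate E = IR/L from current I and channel length L. Gelatin raises resistance and polyacrylate lowers it, so equal currents give unequal fields.
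4. Track each front with the field on, then equally long with it off to estimate diffusion. Apparent mobility is μ = (v_on − v_off)/E.
5. Recheck resistance during long runs. An increase may mean that polyacrylate is escaping.
6. Plot mobility against size, allowing either slope, and give a blend-to-gelatin ratio at each size.
7. Calculate S = μ_large/μ_small for each gel. Because ratio_large = ratio_small × S_blend/S_gelatin, a single ratio is justified only when the S values agree within error.
8. If larger dextran runs faster, test it for residual charge without presuming an artifact.

Wherever size matters, replace "fluid velocity" with "tracer transport". Charged cargo will also undergo electrophoresis, which these tracers miss.

The evidence for the reversal is narrow and reports differ, so let his own curves decide, and remeasure whenever the recipe changes.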